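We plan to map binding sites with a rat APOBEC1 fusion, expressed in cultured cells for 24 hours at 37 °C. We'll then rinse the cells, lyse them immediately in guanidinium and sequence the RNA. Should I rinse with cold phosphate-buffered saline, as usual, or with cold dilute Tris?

Use of a concentrated background ingredient around an enzyme does invite caution, because weak effects add up and can stall it. Purified APOBEC1-nanobody, for example, can fall from about 25% editing overnight at 20 mM NaCl and 37 °C to nothing detectable at 75 mM or 25 °C. That makes cold saline a reversible off switch. Reports vary, so anyone using purified enzyme should check with a salt series.

But inhibition matters only if editing has to happen in that buffer. Yours happens inside living cells before the rinse, and salt cannot turn uridine back into cytidine. Rinse with your usual cold saline, which also spares the cells an osmotic shock, then lyse and sequence as planned.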